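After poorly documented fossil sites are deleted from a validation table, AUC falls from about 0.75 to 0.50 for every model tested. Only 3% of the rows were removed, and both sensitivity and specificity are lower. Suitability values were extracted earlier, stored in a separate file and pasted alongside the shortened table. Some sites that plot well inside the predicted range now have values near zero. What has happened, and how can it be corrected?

The suitability values have almost certainly become misaligned with the sites. Rows were deleted from the table but not from the stored values, so from the first deletion onward, sites received other sites' scores. That effectively shuffles the predictions, giving an AUC of 0.50 for every model and values near zero inside the predicted range. Removing 3% of the sites could not plausibly do this alone.

Discard the pasted columns and extract the values again from the saved rasters, using the coordinates and time slices in the shortened table. If the rasters are unavailable, attach the stored values to the original table in its original order, then delete the unwanted rows. No refitting is needed, and AUC should return to about 0.75.

To confirm the cause, compare fresh and pasted values. They should agree until the first deleted row and diverge afterwards, or diverge from the top if the table was also sorted. If fresh values still look wrong, check whether coordinates, ages or presence labels were shifted separately, and rebuild from the original table.

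In future, keep a unique record ID in both files, join on it, and exclude sites with a flag column. Recalculate any thresholds or figures derived from the misaligned table as well.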